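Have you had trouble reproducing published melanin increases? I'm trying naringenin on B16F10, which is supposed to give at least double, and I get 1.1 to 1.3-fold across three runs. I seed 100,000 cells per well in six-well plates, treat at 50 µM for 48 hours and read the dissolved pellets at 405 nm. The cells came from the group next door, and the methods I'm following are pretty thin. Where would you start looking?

I'd start with dose and time, since 50 µM for 48 hours may simply be too mild. Published B16 responses vary considerably with subline and medium, so 1.1 to 1.3-fold isn't surprising. Try 50, 100 and 200 µM for 72 hours, with matched DMSO at 0.2% or less and a viability check. Confirm that you have naringenin rather than its glycoside, naringin.

Include 100 nM α-MSH or 10 µM forskolin, which should give roughly double or more. If that works, concentrate on the naringenin and make a fresh stock. If it also fails, suspect the cells or medium. Borrowed B16F10 may have drifted, so test for mycoplasma and thaw an early passage. Use DMEM, which has more tyrosine than RPMI, and seed about 50,000 per well for the longer run, since crowded controls darken by themselves and shrink the fold change.

The readout could also be hiding an effect. Normalise to protein or cell count, because slower growth lowers melanin per well. Dissolve washed pellets fully in 1 M NaOH with 10% DMSO at 80 °C for an hour, and subtract a blank. B16F10 release plenty of melanin, so use phenol red-free medium and read that too, against cell-free medium containing naringenin.

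If the result stays small despite a strong positive control, ask the authors for their exact conditions, including whether α-MSH was present. Some treatments amplify that signal and do little alone. It's a long shot for naringenin, but you can check by adding it with an α-MSH dose too low to act by itself (try 0.2 nM), against that dose alone. Otherwise, trust your number.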